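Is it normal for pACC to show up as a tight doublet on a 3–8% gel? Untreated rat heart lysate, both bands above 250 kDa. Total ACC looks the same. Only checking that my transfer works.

Yes, that's normal for rat heart. The bands fit ACC1 at about 265 kDa and ACC2 at about 280 kDa, which a 3–8% gel can resolve. The usual pACC antibodies recognise both Ser79 on ACC1 and the equivalent site on ACC2, and the upper band is generally stronger because ACC2 predominates in heart. Signal in untreated tissue is expected too, as AMPK has basal activity and switches on rapidly during collection.

Seeing the same doublet with total ACC supports that reading and shows that proteins this large are reaching the membrane, so keep your transfer settings. If you plan to quantify later, a quick Ponceau stain before blocking will show whether transfer is even across the lanes.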